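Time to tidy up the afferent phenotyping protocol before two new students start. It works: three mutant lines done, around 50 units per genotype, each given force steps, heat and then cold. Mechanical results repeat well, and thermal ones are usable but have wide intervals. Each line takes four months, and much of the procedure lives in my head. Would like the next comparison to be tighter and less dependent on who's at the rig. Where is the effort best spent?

Put most of the effort into standardizing the thermal testing, since your repeatable mechanical results suggest that dissection and isolation are sound. First spend two days splitting the existing variation by animal, date and responder count. Fifty units may contain only ten cold responders, in which case the intervals mostly reflect numbers, and a separately reported sample found by thermal search will help most. Fifty mechanically found units can also miss sparse, strong cold responders, even mechanosensitive ones, making genotypes look alike. If those matter to your comparison, pass ice just above the skin for at least 100 filaments in every genotype, logging negatives too. Use only the mechanical sample for the percentage of responders.

Next, fix the stimulus. Record temperature at the receptive field, hold a 32°C baseline (33 to 35°C for both samples if you add the ice search, to expose thresholds near 32°C), and automate ramps at about 1°C per second with three to five minutes between them. Noxious heat can alter later cold responses, so I would pilot cold before heat in wild types. Keep the old order and baseline if comparison with the previous three lines matters more.

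To get the procedure out of your head, film yourself narrating two experiments, then have one student write the checklist and the other work from it. Concentrate on judgment calls: how to search, accept a unit, define a response and abandon a preparation. Log every rejected unit, because operators often differ most in what they keep.

Before collecting data, have both students score the same 20 old recordings and reproduce your mechanical results in three to five wild types. Each should then record both genotypes, blind and interleaved, with animal and operator included in the analysis.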